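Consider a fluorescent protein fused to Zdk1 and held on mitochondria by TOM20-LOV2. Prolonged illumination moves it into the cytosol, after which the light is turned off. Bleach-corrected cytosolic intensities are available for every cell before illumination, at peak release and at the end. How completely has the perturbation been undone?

Light adds F_lit − F_base to the signal, and rebinding removes F_lit − F_end. The fraction undone is therefore R = (F_lit − F_end)/(F_lit − F_base).

Fast LOV2 reversion cannot ensure R = 1, because rebinding needs reachable sites and plain TOM20-LOV2 tends to aggregate. Compute R cell by cell and confirm mitochondrial return. If it falls short, separate TOM20 from LOV2 with moxBFP bracketed by coiled-coil linkers, still allowing for about half the cells to fail. Support comes from a single cargo, so let your own R values decide.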